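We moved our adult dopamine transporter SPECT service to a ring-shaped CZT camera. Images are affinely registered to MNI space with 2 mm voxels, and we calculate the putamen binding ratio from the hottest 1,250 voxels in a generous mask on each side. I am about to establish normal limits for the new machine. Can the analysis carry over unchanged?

Change the count to round(1250 × DET^0.6), where DET is the absolute determinant of the affine mapping native to template millimeters. Striatal volume grows only as roughly intracranial volume^0.4, so registration leaves small heads with oversized striata. A fixed count then samples just their hottest core, inflating the ratio and potentially hiding disease. Set your limits after this change. The geometry should hold for CZT, but evidence across cameras is thin, so regress normal ratios on DET before and after. The positive correlation should weaken without disappearing.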